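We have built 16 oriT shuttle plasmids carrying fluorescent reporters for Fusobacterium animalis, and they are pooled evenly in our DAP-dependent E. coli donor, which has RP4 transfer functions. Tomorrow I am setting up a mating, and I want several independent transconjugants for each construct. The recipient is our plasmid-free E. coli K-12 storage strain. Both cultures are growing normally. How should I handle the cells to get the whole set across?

Mix washed, actively growing donor and recipient in equal amounts and spot them on LB agar with DAP, since close contact drives transfer. Mate for a few hours at 37°C, plate dilutions on selective agar without DAP, and genotype about 200 colonies.

Billions of cells and a 15-minute pretreatment in 12% ethanol are worthwhile when F. animalis receives the plasmids, because its untreated efficiency is just 10^-8 to 10^-7. Your recipient is E. coli K-12, which accepts them orders of magnitude more readily, so an ordinary mating should provide plenty.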